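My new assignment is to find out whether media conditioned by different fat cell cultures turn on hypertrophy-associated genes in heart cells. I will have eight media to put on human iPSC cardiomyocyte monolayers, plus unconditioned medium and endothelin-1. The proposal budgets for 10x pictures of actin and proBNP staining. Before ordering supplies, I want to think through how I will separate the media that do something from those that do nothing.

I should run qPCR for NPPA and NPPB before writing off any medium. With protein kinase C modulators in one human line, pictures like mine can look unchanged while either transcript climbs around two- to fivefold. A healthy endothelin-1 response does not exclude this. Conditioned media may or may not behave similarly, so I will check directly.

That means ordering 12-well plates and allowing about 500,000 cells per well. Exposure will last 24 hours, with unconditioned medium as my baseline. I will include 100 nM endothelin-1 and, for a moderate response, 10 nM bryostatin-1, keeping solvent matched. ACTB and 18S will serve as references. I need both target genes because one can rise without the other.

Confidence intervals will come from separate differentiations. My provisional definition of "does nothing" is an upper limit below 1.5-fold for each gene, though that threshold is unvalidated. Any medium that reproducibly changes the pictures earns follow-up. The others stay on my list until both transcripts rule them out.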